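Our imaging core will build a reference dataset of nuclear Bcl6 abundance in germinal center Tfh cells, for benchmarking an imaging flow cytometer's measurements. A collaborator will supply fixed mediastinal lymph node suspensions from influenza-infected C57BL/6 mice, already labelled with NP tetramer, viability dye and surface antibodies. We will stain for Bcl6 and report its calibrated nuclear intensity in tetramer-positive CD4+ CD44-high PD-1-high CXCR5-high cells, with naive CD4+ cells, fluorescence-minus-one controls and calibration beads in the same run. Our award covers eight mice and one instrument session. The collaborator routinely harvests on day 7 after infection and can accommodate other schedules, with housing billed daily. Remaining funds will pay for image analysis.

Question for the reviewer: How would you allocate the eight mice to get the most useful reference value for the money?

The reference is meant to describe germinal center Tfh cells, but a suspension cannot show where a cell sat in the node. High PD-1 and CXCR5 stand in for that location, and they do so best once germinal centers are established. Day 7 often meets that condition after protein immunisation or a fast systemic infection. Influenza must first replicate in the airway and have its antigen carried to the mediastinal node, where germinal centers are usually only emerging at day 7 and are well developed toward the end of the second week.

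The routine harvest would therefore probably yield tetramer-positive cells in the intended gate, but many could be precursors at the follicle border whose Bcl6 has not settled at the germinal center level, although results on this differ between labs. The result could be precisely calibrated and still describe the wrong population. I am fairly confident about the timing, and less sure how far it would shift the intensity.

The proposed controls deal with other problems. Beads set the intensity scale, fluorescence-minus-one samples show spillover background, and naive cells provide a low biological comparator. The tetramer excludes most unrelated responses, and a single session removes variation between instrument days. None of these establishes that germinal centers had formed.

Dividing the mice among several days is tempting, but it would leave two to four animals per estimate and spend some on a stage the dataset does not need. It would also require staggered infections or unequal storage after fixation. Since the mouse is the unit of replication, collecting more images would not recover the lost precision. Waiting three or four weeks, meanwhile, adds housing costs while antigen-specific cell numbers are likely to fall.

I would harvest all eight mice together on day 14. The extra 56 mouse-days should take only a modest amount from the analysis budget. As the one precaution, ask the collaborator to stain a small aliquot from each node for Fas-positive, GL7-positive B cells, confirming that germinal centers are present before the instrument session is spent.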